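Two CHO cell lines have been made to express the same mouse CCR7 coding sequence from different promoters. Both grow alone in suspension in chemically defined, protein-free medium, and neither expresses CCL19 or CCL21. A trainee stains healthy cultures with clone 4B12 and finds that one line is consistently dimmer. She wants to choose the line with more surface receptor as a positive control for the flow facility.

**Question 1. The usual approach is to stain directly and choose the brighter line. What flaw can that reasoning have?**

Fluorescence reflects the receptors that an antibody can bind. Chemokine attached to CCR7, particularly CCL19, can reduce 4B12 binding, so cells from ligand-rich tissue may look dim without having lost any receptor. When ligand exposure may differ between groups, one aliquot of each sample should be briefly stripped with cold acid, neutralized, washed and stained beside a mock-washed partner. The evidence is modest and not consistent across labs, so anyone in that position should check whether loading their cells with CCL19 on ice lowers staining.

**Question 2. Does that concern apply to these lines?**

It does not. The medium supplies no chemokine, the cells make neither CCR7 ligand, and no other cells share the flasks. There is therefore no bound ligand to remove. An acid wash would add handling and could injure the cells or the epitope. Direct staining is the right measurement, and the dimmer line can reasonably be read as having less surface CCR7.

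**Question 3. What steps should she follow to make her choice?**

1. She harvests both lines at similar densities and places equal cell numbers in cold staining buffer.
2. She stains them with the same titrated amount of 4B12, for the same time and at the same temperature, including a viability dye.
3. She prepares a control for each line that omits only the CCR7 antibody.
4. She washes the cells and acquires all tubes with identical settings, gating on live singlets.
5. She calculates S = stained median − control median for each line.
6. She repeats the measurement on independent cultures to confirm the ranking.

She then banks the line with the reproducibly higher S as the facility's positive control.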